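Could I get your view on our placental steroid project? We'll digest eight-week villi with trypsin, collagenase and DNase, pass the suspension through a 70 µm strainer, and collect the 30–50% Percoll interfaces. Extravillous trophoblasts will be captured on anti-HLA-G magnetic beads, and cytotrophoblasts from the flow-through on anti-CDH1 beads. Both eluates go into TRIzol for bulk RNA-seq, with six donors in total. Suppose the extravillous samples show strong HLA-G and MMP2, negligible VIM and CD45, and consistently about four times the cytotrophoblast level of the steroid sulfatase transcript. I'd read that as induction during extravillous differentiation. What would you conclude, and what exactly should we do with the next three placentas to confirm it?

Bead sorting works best on something like blood, where every object is a separate cell and a few strays barely change the RNA. Villi differ in an important way. Their surface is one continuous syncytiotrophoblast, which digestion breaks into sticky fragments containing RNA. Small fragments can pass a 70 µm strainer, and some can settle with trophoblasts in Percoll.

That matters because syncytium is the placenta's main site of steroid sulfatase (STS) expression. If it held, say, a hundred times the cytotrophoblast level, about three percent extra syncytial RNA would produce your fourfold difference. The two fractions need not be equally contaminated, either. The HLA-G beads meet the suspension first and may collect the stickiest debris, and everything retained goes into TRIzol.

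Your markers answer other concerns. HLA-G and MMP2 show that extravillous cells are present, while negligible VIM and CD45 argue against stromal and immune cells. Syncytium also lacks VIM and CD45, so it would pass unnoticed. Six donors make chance unlikely, but a bias in the procedure would repeat in all six. Digestion stress is less worrying because both fractions share the digest.

Repeating the sort with qPCR or an enzyme assay would carry the same fragments along. You need to see which cells contain the transcript. Intact anchoring villi allow this, because their cell columns display the progression from cytotrophoblast to extravillous cell, with syncytium nearby as a positive control.

I would consider induction unproven, with syncytial carryover a serious risk and, in my judgement, the likelier explanation. Fix and section undigested, column-bearing villi from all three placentas. Perform STS RNA in situ hybridisation, co-staining for HLA-G, CDH1 and the syncytial marker hCG beta. Conclude induction only if signal per cell is consistently higher in HLA-G-positive cells, clear of syncytium, than in villous cytotrophoblasts.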